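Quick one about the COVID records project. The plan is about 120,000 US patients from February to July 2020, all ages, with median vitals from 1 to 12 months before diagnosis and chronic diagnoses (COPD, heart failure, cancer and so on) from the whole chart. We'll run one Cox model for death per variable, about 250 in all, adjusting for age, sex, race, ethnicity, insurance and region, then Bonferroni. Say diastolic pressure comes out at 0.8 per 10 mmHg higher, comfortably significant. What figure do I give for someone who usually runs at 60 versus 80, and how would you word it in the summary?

Let's start with what the coefficient responds to: the average slope of log hazard against usual diastolic pressure. The readings precede diagnosis by at least a month, so acute COVID hypotension should contribute little. Children have low pressures and rarely die, but age adjustment largely handles that.

Could one slope hide a curve? Risk may flatten or rise at high pressures, so we should check a spline. However, 60 and 80 lie on either side of the typical value for older adults, who supply most deaths. The slope should be a fair approximation there unless the bend is sharp.

Now suppose pressure itself did nothing. We could still see 0.8, because heart failure, stiff arteries and frailty all lower diastolic pressure and raise mortality. Our model adjusts for none of them, and Bonferroni cannot help. They could explain much of the association, which limits our wording without changing the arithmetic.

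So we give 1/0.8², or about 1.56, with confidence limits transformed the same way and swapped. We could write: "Usual pre-infection diastolic pressure of 60 versus 80 mmHg was associated with an estimated 56% higher hazard of death, assuming a log-linear relationship and adjusting for demographics, insurance and region. This may reflect underlying illness and does not show that raising pressure would help."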